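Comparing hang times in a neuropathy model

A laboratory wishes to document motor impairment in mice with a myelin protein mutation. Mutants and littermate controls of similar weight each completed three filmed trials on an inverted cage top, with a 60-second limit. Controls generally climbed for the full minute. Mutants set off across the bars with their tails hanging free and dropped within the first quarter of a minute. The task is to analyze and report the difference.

A hang time arises as a mouse supports its weight until its hold fails or the observer stops the clock. It therefore reflects both ability and the way the animal holds on. Trouble comes when impaired mice remain still, hook their hind paws and wrap their tails, lasting as long as controls. Equal times can then conceal a large deficit, and a thin rod that requires lifting and travel is needed.

Here the mutants move, leave their tails free and fall early. The grid already exposes their impairment, so the ordinary analysis is appropriate and a rod test is unnecessary.

1. Check the recorded times against the films, preferably without knowing genotype. Apply the same rule to every animal for mishandled starts or deliberate jumps.
2. Tabulate mouse, genotype, trial, latency and whether a fall occurred. Mark a completed minute as censored, because the mouse could have held on longer.
3. For each trial, plot the proportion of each genotype still hanging against time as a Kaplan-Meier curve. Each mouse contributes once to each plot, so repeated trials are never counted as extra animals.
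4. Compare genotypes with a log-rank test for each trial. If any of the three tests could support the claim, adjust for multiple comparisons, for example by multiplying each p value by three, up to a maximum of one.
5. Report group sizes, body weights, the proportion completing the minute with its confidence interval, and median latency. Where more than half of a group never fell, give its median as greater than 60 seconds.
6. State the conclusion in terms of the task: mutants have impaired hanging performance. Avoid converting the ratio of times into a percentage loss of muscle force, since control times are capped and hanging also draws on coordination and endurance.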